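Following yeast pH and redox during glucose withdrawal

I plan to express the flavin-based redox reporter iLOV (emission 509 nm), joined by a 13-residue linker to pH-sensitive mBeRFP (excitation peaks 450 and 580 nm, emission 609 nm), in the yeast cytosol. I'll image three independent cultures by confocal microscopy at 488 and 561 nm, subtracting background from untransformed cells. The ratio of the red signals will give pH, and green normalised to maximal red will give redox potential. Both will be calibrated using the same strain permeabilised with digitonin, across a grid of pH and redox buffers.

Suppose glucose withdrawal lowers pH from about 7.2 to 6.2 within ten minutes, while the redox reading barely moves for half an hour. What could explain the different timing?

The two readings depend on supplies that run down at different rates. Yeast holds a few millimolar ATP and turns it over in seconds, so removing glucose quickly curtails proton pumping by Pma1 and the vacuolar ATPase, both of which are also downregulated. Acidification within minutes follows naturally. Redox maintenance is much cheaper. Although the NADPH pool is small, there are several millimolar of reduced glutathione, and without an oxidant challenge, modest metabolism of stored carbohydrate and other substrates can plausibly meet demand for half an hour.

I would consider whether acidification distorts the redox reading. It changes the red reference and can shift the flavin's midpoint by roughly tens of millivolts, enough to matter if ignored. Your calibration across both pH and redox addresses this, provided you convert each time point at its measured pH.

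The other concern is that iLOV could be near the end of its range or exchange electrons slowly. To hide a substantial change, it would need to sit on a calibration plateau or lag by tens of minutes. Your grid will show the former, and a brief oxidant or reductant challenge in intact cells would test the latter. A flat trace alone is no reason to assume either.

The likeliest explanation is that pH control fails quickly with the energy supply, while the redox pool sensed by iLOV remains buffered and replenished. Restoring glucose should reverse the acidification within minutes. I would limit the conclusion to that pool, since NADH, NADPH and glutathione need not move together.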